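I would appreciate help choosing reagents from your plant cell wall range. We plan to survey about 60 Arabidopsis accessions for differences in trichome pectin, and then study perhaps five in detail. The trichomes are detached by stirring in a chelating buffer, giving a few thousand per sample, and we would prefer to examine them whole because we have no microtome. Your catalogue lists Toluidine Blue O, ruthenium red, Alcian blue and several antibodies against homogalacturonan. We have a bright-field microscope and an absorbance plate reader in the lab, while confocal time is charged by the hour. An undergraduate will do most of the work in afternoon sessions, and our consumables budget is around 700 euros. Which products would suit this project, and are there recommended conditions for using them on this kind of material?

I would use ruthenium red for the survey and two homogalacturonan antibodies for the final five. Ruthenium red mainly reports de-esterified pectin and needs only bright field. Toluidine Blue O is a cheaper but less selective alternative. If you choose it, allow about an hour and check that the colour has levelled off, since gently stirred trichomes can look pectin-poor after a brief stain, probably because undamaged walls admit this dye slowly. Alcian blue adds little here.

Pilot these starting conditions on Col-0:

- Keep isolation time identical and wash well, because chelators can extract some pectin.
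- Stain a few hundred trichomes in fresh 0.02% aqueous ruthenium red for 30 minutes, rinse twice and photograph at fixed settings. Small cell strainers reduce losses.
- If staining is patchy, pretreat all samples with 70% ethanol and include 0.05% Triton X-100, since the cuticle limits entry. A pectinase-treated control checks specificity.
- Measure intensity in about 50 cells from each of three independent preparations. Twelve samples plus Col-0 per afternoon makes roughly 15 staining sessions. Skip the plate reader, as trichomes settle and scatter light.
- For the follow-up, choose LM19 and LM20 (or JIM5 and JIM7) for low and high methylesterification. Block, incubate at 1:10 overnight at 4 °C, then use a fluorescent anti-rat secondary, including a no-primary control.

Antibodies penetrate whole trichomes poorly, so test one sample before booking longer confocal sessions. If only the broken bases label, crack the cells by gentle grinding.

Buy the dye first and reserve about 500 euros for the antibodies and secondary, checking current prices.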